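When is a blank not blank? To measure bacterial capture of non-infectious particles through an envelope protein, one might subtract the signal from particles without it. Those particles can stick well by themselves, probably because their sugars attach to the bacteria, and capture is then underestimated. A control stripped of one means of attachment may still have another.

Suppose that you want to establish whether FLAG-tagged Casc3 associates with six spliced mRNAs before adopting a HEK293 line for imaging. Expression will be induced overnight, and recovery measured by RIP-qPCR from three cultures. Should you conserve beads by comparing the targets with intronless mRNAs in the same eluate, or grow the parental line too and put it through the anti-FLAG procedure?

The economical option assumes that RNA without splice junctions, like a particle without envelope protein, has nothing to be caught by. If the reference is actually enriched twofold, every target's enrichment is roughly halved, and a useful line might be rejected. Unlike particle stickiness, this binding may be functional, so blocking it is no solution.

Intronless mRNAs as a class crosslink to Casc3 and eIF4A3 above control levels. Some appear negative in other laboratories, so the bias may be negligible for yours, but that needs checking. Use the parental line.

1. Save inputs, and immunoprecipitate both lysates with equal amounts of anti-FLAG.
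2. Measure the targets and two or three intronless mRNAs throughout, with no-RT controls.
3. For each amplicon, divide tagged by parental percent input, and report both.
4. Treat intronless transcripts as a weakly bound class, accepting one as negative only if its recovery is near parental and insensitive to depletion of the protein.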